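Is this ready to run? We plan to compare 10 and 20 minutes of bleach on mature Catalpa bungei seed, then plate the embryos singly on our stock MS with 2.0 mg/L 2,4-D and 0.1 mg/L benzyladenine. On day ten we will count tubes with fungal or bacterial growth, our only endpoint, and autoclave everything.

You are applying a general-purpose recipe to a particular species, and such recipes sometimes produce tissue that cannot be maintained. Yours does so with mature C. bungei embryos: for reasons unknown, the callus is brown and dies on subculture. Anyone wanting embryogenic cultures should raise green, compact callus with 1.5 mg/L benzyladenine and 0.2 mg/L naphthaleneacetic acid, then pass it through DKW medium and back to MS.

That failure matters only when the answer depends on the callus. You are counting microbes, on the same medium in both groups, and subculturing nothing. Your explants may well brown without changing which treatment leaves fewer tubes contaminated. Use the stock medium and run it as written.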